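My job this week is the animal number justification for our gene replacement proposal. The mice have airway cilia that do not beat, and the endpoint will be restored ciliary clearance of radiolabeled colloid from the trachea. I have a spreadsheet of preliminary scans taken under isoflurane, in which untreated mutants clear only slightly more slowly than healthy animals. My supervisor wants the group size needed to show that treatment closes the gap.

Before calculating anything, I need the right gap. These mice were breathing, and expiratory airflow can give animals with motionless cilia about 80% of healthy clearance. Even a perfect cure would then gain only some 20 percentage points. Treating the untreated rate as background won't help, since airflow's share shrinks once cilia work.

I'll rewrite the endpoint as a terminal measurement. Each mouse gets a ketamine/xylazine overdose, and as soon as death is confirmed we deposit tracer and scan, with the body level at 37°C. Healthy clearance should largely survive, while untreated mutants should drop to almost nothing. The outcome is the slope of percent cleared over roughly the first five minutes.

For 80% power at a two-sided 5% level, I need approximately n = 16 × (SD/difference)² per group, with an exact calculation if n is small. The SD must come from a fresh postmortem pilot. That pilot should also compare both genotypes with the live scans, because not every laboratory finds the same masking. I won't promise that partial correction gives proportional clearance, as that is unestablished.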